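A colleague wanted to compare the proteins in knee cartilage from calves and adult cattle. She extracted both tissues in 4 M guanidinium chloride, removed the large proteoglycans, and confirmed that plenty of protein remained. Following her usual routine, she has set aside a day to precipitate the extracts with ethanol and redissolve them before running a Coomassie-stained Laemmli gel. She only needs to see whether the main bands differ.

She can probably skip the cleanup. Although guanidinium precipitates SDS, such extracts can still resolve. She should dilute each to 3 M with one-third volume of water, mix 4:1 with 5× Laemmli buffer, boil, and load. The gel runs at 80 V until the wells contain precipitate and the dye has entered the stacking layer. With the power off, she then flushes the wells and changes the running buffer before continuing. Cartilage is unvalidated here, so she should compare standards with and without guanidinium in widely spaced lanes.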